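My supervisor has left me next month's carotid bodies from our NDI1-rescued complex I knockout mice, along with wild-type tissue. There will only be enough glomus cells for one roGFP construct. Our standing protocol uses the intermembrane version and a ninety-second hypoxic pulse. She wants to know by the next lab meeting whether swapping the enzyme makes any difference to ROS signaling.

I must switch to the matrix probe, because NDI1 points into that compartment. Our usual sensor would probably report oxidation in both groups and hide the difference. Matrix ROS ordinarily dips during hypoxia, whereas NDI1 pushes it upward, with or without native complex I.

I will subtract background, calculate F400/F484, and take each cell's hypoxic ratio minus its resting ratio, checking that it recovers afterward. With so little prior evidence, I need both genotypes recorded side by side. Positive changes in rescued cells against negative ones in wild type would show altered ROS compartmentalization.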